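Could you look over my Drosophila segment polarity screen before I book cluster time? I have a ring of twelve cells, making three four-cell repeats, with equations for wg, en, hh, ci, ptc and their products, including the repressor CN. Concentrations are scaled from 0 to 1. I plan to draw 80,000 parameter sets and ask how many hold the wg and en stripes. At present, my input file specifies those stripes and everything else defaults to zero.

Give ci, CI, CN, ptc and PTC steady-state starting values, solved separately for every parameter set. Embryos express ci and ptc before en. With your defaults, WG can activate en in the wrong cells before CN accumulates, derailing sets that could hold the stripes.

1. In one cell with EN and HH at zero, set those five derivatives to zero. Use a root finder, since this subnetwork can oscillate, and try several guesses to check uniqueness.
2. Copy the solution into all nine cells outside the en stripes, including the wg cells. Keep these species at zero in the three en cells.
3. In each repeat, set wg and WG to 1 in one cell, and en and EN to 1 in its posterior neighbor. Leave the rest, including hh, at zero.
4. Run this start and your original on the same sets, and report both fractions.

Expect several times as many successes, though the gain depends on your equations and ranges. Equilibrating the WG pools adds little. Remember that this background only approximates the embryo and starts you nearer the target.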